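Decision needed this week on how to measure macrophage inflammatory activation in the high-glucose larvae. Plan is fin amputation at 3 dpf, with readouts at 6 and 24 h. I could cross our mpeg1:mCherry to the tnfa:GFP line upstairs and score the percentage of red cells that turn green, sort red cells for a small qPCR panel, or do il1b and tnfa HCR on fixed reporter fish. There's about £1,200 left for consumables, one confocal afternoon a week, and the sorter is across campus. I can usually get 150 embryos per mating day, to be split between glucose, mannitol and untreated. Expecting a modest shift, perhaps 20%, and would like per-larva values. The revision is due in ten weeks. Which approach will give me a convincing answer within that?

I'd do the HCR, adding an mpx probe to exclude neutrophils. The common mpeg1:mCherry line (gl23) can label some of them, and they peak at fin wounds around 6 h. They also express il1b and tnfa, so a glucose effect on neutrophils could mimic or hide your shift in any assay based on red cells alone. Sorting also requires pooling, and 20% is only about a quarter of a qPCR cycle.

1. Order HCR reagents now, getting a quote first, as they'll take much of your budget. Pilot by week 3, checking that mCherry survives processing and measuring its overlap with mpx, which varies between lines. If channels are short, stain il1b and tnfa in separate larvae, each with mpx.

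2. In weeks 3 to 6, run four independent clutches, aiming for 30 to 40 larvae per condition at each time. About 25 gives 80% power for a 20% relative shift if the SD is 25% of the mean, but you'd need about 50 if it's 35%, so check against the pilot.

3. Cut at 3 dpf and fix siblings at 6 and 24 h, so you can image both times in one afternoon.

4. Score blind in 3D within a fixed wound region, with thresholds set on uncut controls. Count only mCherry-positive, mpx-negative cells as macrophages, and record the excluded fraction in each group. Measure HCR intensity inside the macrophage mask too, since percentages from 15 or so cells are coarse. Make glucose versus mannitol your primary comparison, using per-larva values with clutch in the model.

5. In weeks 7 and 8, finish imaging and, if time allows, add the tnfa:GFP cross as live support. That leaves two weeks for writing.

The cross lets you follow each larva at both times, but it won't exclude neutrophils, and it's poor for resolution because GFP persists after transcription stops. Check zygosity first. Two heterozygous parents give only about 12 double transgenics per condition from 150 embryos, so use homozygotes or extra pairs if possible.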